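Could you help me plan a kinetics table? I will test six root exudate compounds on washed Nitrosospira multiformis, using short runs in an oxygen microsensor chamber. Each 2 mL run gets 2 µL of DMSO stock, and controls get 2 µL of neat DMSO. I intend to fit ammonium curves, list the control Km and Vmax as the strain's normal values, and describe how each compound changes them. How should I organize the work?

Add full curves with no DMSO, and use those for the strain's normal values. Your controls contain 0.1% DMSO, which lowers both apparent Km and Vmax in washed cells of this species by about a third. Nobody knows how it does so. Results are not the same in every lab, so measure the change yourself instead of scaling your numbers up.

You would not spot this in the controls alone. They still follow Michaelis–Menten kinetics, and with both parameters down, their ratio and the rates at low ammonium hardly change. It is the plateau that falls. Normal growth at this dose would be no reassurance either.

1. Decide beforehand how much bias you could accept in each parameter.
2. Grow independent cultures, wash each, and split it between no solvent, DMSO alone and the compound treatments. Keep the DMSO minimal and equal at every compound dose.
3. Hold pH and temperature steady. A pH of 7.5 at 28 °C works.
4. Measure oxygen uptake from low ammonium through to clear saturation.
5. Fit v = Vmax × S/(Km + S) to each curve, with S as the ammonium concentration.
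6. For each culture, calculate the percentage change in Km and in Vmax between no solvent and DMSO alone. Put a confidence interval on each mean change.
7. See whether both intervals lie wholly inside your limits. A nonsignificant difference does not establish that, so add cultures if the intervals are too broad.

Assess the six compounds against DMSO alone. Against solvent-free cells, even an inactive compound could seem to lower both parameters and pass for an uncompetitive inhibitor. Whether DMSO alters measured potency is unsettled, so state its concentration.

Give the two controls separate rows in your table. Unless both parameters pass step 7, only the solvent-free row should be described as the strain's normal kinetics.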